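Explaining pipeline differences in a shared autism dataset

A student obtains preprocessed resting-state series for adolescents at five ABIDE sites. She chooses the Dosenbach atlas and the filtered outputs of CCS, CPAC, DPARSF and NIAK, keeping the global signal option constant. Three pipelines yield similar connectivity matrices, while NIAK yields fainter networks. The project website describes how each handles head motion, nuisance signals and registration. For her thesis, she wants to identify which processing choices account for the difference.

A label on shared data records intended processing, which may differ from what was done. In ABIDE, the NIAK series labelled as filtered are the same as the unfiltered series, although the other three pipelines are band-passed. Ranking the website's entries would overlook this difference. The fault need not occur in other releases, so examine the files in hand. The first three steps matter most.

1. Collect filtered and unfiltered variants from all pipelines for identical subjects and regions. Find each subject's maximum absolute difference between variants. A zero identifies an option that had no effect.

2. Calculate spectra with each site's repetition time to establish which series are filtered. A 0.01–0.1 Hz filter strongly suppresses power above 0.1 Hz. The lower boundary is less informative because detrending also affects it.

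3. Equalise filtering, either by analysing only unfiltered variants or by applying a single filter to all of them.

4. Apply z = arctanh(r). For each network, calculate within-subject pipeline gaps, and estimate the mismatch's contribution as the original gap minus the matched gap. In broader comparisons, fit each edge with pipeline, filter, atlas and their interactions, plus random intercepts for site and subject within site. Repeat without NIAK, whose duplicates weaken the apparent filter effect and create a false interaction.

5. With the atlas fixed, calculate mean within-network minus mean between-network correlation. Verify region ordering and alignment before interpreting a value near zero.

Omitting the filter should blur networks slightly and shift connectivity by a few hundredths in z. This expectation rests on one release, so prefer the estimate from step 4. Most of a large deficit is likely to persist.

The thesis should present the confirmed mismatch and its contribution first. Motion regression, scrubbing, slice timing, smoothing and registration are hypotheses about the remainder until individually varied.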